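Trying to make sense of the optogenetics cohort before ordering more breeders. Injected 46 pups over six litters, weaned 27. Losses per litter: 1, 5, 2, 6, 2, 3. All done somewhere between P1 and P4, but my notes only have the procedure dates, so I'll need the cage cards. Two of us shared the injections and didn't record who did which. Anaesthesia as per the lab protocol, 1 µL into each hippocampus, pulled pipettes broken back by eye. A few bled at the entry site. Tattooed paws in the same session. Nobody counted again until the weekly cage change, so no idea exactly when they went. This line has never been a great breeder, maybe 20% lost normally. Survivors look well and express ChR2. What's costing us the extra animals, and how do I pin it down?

My best bet is deaths after anaesthesia in the youngest litters, but your records cannot establish that yet. You lost 19 pups against about nine expected, and two litters account for 11.

Start with the cage cards, tabulating percentage loss against age at injection, litter size and dam parity, and check which anaesthetic the protocol uses. The main possibilities are these:

- Losses concentrated at P1 suggest anaesthesia, especially with injectables. Before about 48 hours of age, medetomidine-midazolam-fentanyl can kill pups 12 to 24 hours after a normal reversal, although I would expect it to take nearly every pup treated. Standardise on P3 to P4 and use isoflurane if approved.
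- Losses following first-time or poor mothers suggest neglect. Use proven dams or fosters, clean off blood and rub pups with home bedding.
- Losses unrelated to either suggest injection injury, given the bleeding and variable tips. Measure tips at about 20 to 40 µm and give 0.3 to 0.5 µL per side over a few minutes, confirming coverage.
- Tattooing adds handling and sore paws, so postpone it if identification allows.

Six litters will only give you a lead. Split the next two or three between untreated, anaesthesia-only and injected pups, recording age, operator and bleeding. Check numbers and milk spots at four hours and repeatedly through 24 hours, then check and weigh daily for a week. Deaths in both anaesthetised groups implicate anaesthesia, deaths only after injection implicate surgery, and deaths throughout implicate the dam or line.

Meanwhile, order breeders assuming 60% survival.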